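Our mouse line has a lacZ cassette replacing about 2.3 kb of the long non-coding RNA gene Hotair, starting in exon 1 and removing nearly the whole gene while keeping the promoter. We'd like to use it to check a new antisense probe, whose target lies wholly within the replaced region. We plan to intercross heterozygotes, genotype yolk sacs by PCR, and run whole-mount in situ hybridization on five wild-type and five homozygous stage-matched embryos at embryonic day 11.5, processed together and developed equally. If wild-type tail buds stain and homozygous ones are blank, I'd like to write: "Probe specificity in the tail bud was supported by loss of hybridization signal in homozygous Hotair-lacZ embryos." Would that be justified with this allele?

The stain will show me where labelled probe is retained, or where something else generates colour. Since the whole target is deleted, homozygotes cannot make RNA containing it. The retained promoter may drive lacZ and a scrap of exon 1, but neither supplies the target, so a specific probe should leave them blank.

Could a nonspecific probe give the same contrast? Probe trapping, antibody sticking and endogenous enzyme activity should affect both genotypes, given matched stages, joint processing and equal development. A failed hybridization would blank the wild types too, and sporadic poor penetration is very unlikely to pick out exactly the five homozygotes among ten embryos, about one chance in 252.

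The more serious possibility is that the probe binds another RNA that disappears in the mutant. Hotair sits between Hoxc11 and Hoxc12, both expressed posteriorly, and a deletion with an inserted cassette could alter their regulation. However, they are transcribed from the opposite strand. An antisense Hotair probe has the same sense as any Hoxc read-through across this interval, so it would not pair with it. To mislead me, another transcript would need enough chance complementarity to survive the washes and would also have to be essentially abolished by this allele. A modest shift in expression would leave staining. That double coincidence is not formally excluded, but it is too remote to undermine the word "supported".

Could the expressing tissue simply be missing? The comparison scores tail buds in intact embryos, so loss of that structure would be evident. Maternal contamination of the yolk sacs would add both alleles from a heterozygous mother, making embryos look heterozygous rather than swapping wild types and homozygotes.

Finally, the sentence claims specificity only in the tail bud. It says nothing about Hotair function, where separating loss of the RNA from loss of DNA elements would matter. This allele suits the purpose, so I would run the experiment as planned and, if the wild types stain and the homozygotes are blank, use the sentence as written.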